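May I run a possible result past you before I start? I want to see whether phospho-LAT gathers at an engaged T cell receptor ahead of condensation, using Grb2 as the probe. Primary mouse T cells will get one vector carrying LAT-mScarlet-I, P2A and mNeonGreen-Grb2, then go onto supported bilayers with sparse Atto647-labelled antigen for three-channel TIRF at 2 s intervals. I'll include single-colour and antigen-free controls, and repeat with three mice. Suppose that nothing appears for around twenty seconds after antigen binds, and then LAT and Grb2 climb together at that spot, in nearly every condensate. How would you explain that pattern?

If phospho-LAT were building up at the receptor beforehand, I'd expect Grb2 to creep up during those twenty seconds, ahead of the main rise in LAT. You would be seeing a quiet wait and then a joint climb.

I do wonder about the P2A, since any uncleaved product would carry both colours into a condensate together. But P2A usually separates most of the protein, roughly nine-tenths in a good construct. The fused remainder sits at the membrane and could contribute some green signal, yet it can't stop the much larger pool of free Grb2 from binding phospho-LAT. If a sizeable pool gathered early, free Grb2 would still report it. Fusion therefore wouldn't create the delay or erase a real lead, so it doesn't change my reading.

The simultaneous rise also makes mechanistic sense. Grb2 binds phosphorylated LAT and, with SOS, crosslinks it, so Grb2 recruitment and condensate growth are largely the same process. Before that, individual phosphorylated LAT molecules can diffuse away or be dephosphorylated, until enough happen to link up and persist. A handful of short-lived molecules, or a lead shorter than your 2 s frame interval, would be below what you can resolve.

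I'd explain the pattern as abrupt nucleation after a waiting period. No detectable pool of phospho-LAT accumulates at the engaged receptor first, and once a nucleus forms, LAT and Grb2 assemble together.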